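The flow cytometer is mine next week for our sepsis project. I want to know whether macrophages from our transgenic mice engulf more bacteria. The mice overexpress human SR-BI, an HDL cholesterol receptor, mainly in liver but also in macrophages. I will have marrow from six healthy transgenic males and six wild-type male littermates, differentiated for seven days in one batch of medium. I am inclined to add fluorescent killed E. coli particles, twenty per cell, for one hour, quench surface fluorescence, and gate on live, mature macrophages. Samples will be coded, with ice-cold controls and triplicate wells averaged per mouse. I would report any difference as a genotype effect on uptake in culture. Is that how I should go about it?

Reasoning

Overexpressing SR-BI in the liver lowers circulating HDL, so the two sets of marrow come from animals with different lipid environments. Could that masquerade as a property of the macrophages? It would worry me with freshly collected peritoneal cells, whose membranes reflect the donor's plasma. Here, precursors divide repeatedly over seven days in the same medium, diluting and replacing their original lipids. Some inherited imprint is conceivable, but it would still follow from genotype, and the claim is only a genotype effect in culture. It does not say that the receptor itself captures the bacteria.

Might transgenic cells just hold more particles on their surface? SR-BI can bind bacterial components, so extra binding could look like extra engulfment. However, quenching removes the outside signal, and the ice-cold controls, where binding occurs but internalisation largely stops, show what escapes quenching in each genotype. That covers it.

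What if one genotype differentiates or survives better? A culture containing more immature or dying cells would show less uptake overall, but gating on live, mature macrophages compares equivalent populations. Dosing per cell keeps particle supply comparable, and twenty particles for an hour is a reasonable exposure. Even if most cells become positive, fluorescence per cell still reflects how much they took up.

Is the comparison statistically fair? Averaging triplicates leaves six independent values per group, which correctly makes the mouse the unit. Male littermates match sex, age and background, and coding keeps expectations out of the gating. Six per group could miss a subtle effect, but that does not undermine a clear difference if one appears.

Yes, go ahead as planned next week. I am confident that this design can support reporting a difference as a genotype effect on uptake in culture.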